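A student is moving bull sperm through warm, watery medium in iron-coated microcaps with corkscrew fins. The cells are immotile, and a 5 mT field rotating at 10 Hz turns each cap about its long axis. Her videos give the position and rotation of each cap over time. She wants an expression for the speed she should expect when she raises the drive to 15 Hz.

When a beating flagellum propels a magnetic cap, a static steering field can raise speed roughly 1.6-fold, probably by changing the waveform. These cells do not beat, so ordinary drag reasoning applies.

At this scale, inertia is negligible. Corkscrew thrust is proportional to rotation frequency, giving Bf, and drag is proportional to speed, giving Av. Balancing them yields v = (B/A)f. Fixed geometry keeps B/A constant, so v(15 Hz) = 1.5 × v(10 Hz).

Multiply the measured speed by 1.5, and confirm on video that the caps still keep pace with the field.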